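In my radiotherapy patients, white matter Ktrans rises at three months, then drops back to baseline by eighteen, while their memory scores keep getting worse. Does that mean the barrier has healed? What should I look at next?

Not necessarily. The barrier may have resealed, but Ktrans reflects both permeability and vessel surface area, so fewer, leakier capillaries can give a normal value. Memory could also keep declining after real recovery, because early injury can set off lasting inflammation, demyelination and hippocampal damage.

I'd look at these next, starting with the data you already have.

- Check plasma volume from a Patlak fit, since it can move either way in damaged white matter, and report the Ktrans change with and without adjusting for it. If it has fallen while Ktrans has normalised, vessel loss may be hiding a leak. Even both at baseline would not prove recovery, because fewer, wider vessels can hold the same plasma with less surface. Vessel architecture imaging at future visits would help you check.
- Test whether the three-month rise predicts later memory decline, using a mixed model with age, dose and baseline score. That would support early injury with delayed consequences.
- Overlay the dose maps and analyse the hippocampi separately, with white matter in 10 Gy bands, since averaging can hide focal leakage.
- Look for accumulating damage in hippocampal volume, FLAIR lesion burden and radial diffusivity, if you have diffusion scans.
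- Review tumour progression, chemotherapy, antiseizure drugs, mood and pituitary function, since several causes of poor memory are treatable. Steroids and bevacizumab also lower Ktrans.

Before any of that, replot using only patients scanned at every visit. If the worst affected dropped out before eighteen months, the group mean could return to baseline without anyone improving.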